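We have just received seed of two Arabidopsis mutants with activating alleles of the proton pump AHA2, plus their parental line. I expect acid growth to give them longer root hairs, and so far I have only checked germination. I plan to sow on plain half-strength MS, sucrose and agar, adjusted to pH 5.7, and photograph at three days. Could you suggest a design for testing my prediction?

Change the medium before you sow. Your recipe has no added buffer, and activated roots acidify their surroundings enough to stop their own hairs early. Even the customary 0.5 g/L MES is too weak to prevent this, and omitting it is probably worse. Lines capable of longer hairs could give you shorter ones.

Grow all three genotypes in parallel on 10 mM MES (1.95 g/L anhydrous) and on 0.5 g/L MES. Bring each medium to pH 5.7 with KOH, ideally balancing the potassium, to which these mutants are sensitive. Add parental plates spanning pH 5.7 to 5.0 as an acidity reference.

At three days, measure a few hundred hairs per group, keeping plates as replicates. Subtract parental length from each mutant's length on each medium and test whether buffering changes that difference. A shortfall confined to weak buffer points to acidified medium.

Evidence for the reversal is limited to a few alleles of one pump, so let the paired media show whether yours behave likewise. Longer hairs alone would not establish wall loosening.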